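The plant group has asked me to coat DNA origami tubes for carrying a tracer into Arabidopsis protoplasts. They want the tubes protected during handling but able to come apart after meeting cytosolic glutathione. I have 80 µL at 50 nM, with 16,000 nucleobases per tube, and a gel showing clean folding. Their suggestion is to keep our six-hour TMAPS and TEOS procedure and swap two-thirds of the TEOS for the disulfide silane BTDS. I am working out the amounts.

The remaining third worries me most. TEOS seems to react faster than bulky BTDS, so it could enclose the tubes in permanent silica however much disulfide I put in the vial. I should use BTDS without any TEOS. A straight swap will also fall short, because six hours of BTDS growth will not protect them.

My sample contains 50 nM × 80 µL × 16,000, or 64 nmol, of nucleobases. Sixfold TMAPS comes to 384 nmol. I will follow that with undiluted BTDS at 125-fold excess, or 8 µmol, and allow four days of rotation.

The concern about mixtures rests on little evidence, drawn from crystals, and findings elsewhere are mixed. Before using protoplasts, I will test both my coating and their blend. Paired portions will spend three hours with or without fresh 10 mM glutathione, then be washed and left in magnesium-free Tris-acetate-EDTA for three hours or more. On a gel with bare and TEOS-coated controls, a usable coating should keep its band when unreduced and lose it after reduction. Opening inside cells will need its own test.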